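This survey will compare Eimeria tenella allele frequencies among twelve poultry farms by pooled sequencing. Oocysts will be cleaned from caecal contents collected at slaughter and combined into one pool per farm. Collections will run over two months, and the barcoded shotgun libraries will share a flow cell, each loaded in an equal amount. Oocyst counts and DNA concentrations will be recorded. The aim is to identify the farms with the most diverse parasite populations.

An immediate extraction could make diverse populations look uniform, because too few parasite reads would be available to reveal their variants. Equal loading balances total DNA, which in fresh pools may be almost entirely host and bacterial.

Each pool will therefore remain in 2% potassium dichromate, agitated at about 21°C and never frozen, for five weeks from its own collection date. Sporulation will be confirmed on day three, but most of the coverage benefit comes later, probably through decay of contaminating DNA. No extra allowance is needed for organelles, which contribute only around a twentieth of parasite DNA.

Since the best duration is unknown and may vary among batches, weekly qPCR will track parasite nuclear copies per nanogram to confirm a plateau. Pools will then be washed, bleached, broken with 0.5 mm glass beads and extracted.

A shallow run will supply each nuclear mapping fraction. Required reads will equal target depth × 53 Mb ÷ (trimmed read length × that fraction). We will classify unmapped reads and compare diversity at matched nuclear depth.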